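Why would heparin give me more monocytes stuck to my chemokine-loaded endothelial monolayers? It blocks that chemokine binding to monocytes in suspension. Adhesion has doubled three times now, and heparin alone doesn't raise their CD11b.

My best bet is that heparin is bridging chemokine on the endothelium to the monocytes. Blocking in suspension doesn't rule that out, because the outcome depends on the ratio of heparin to chemokine.

1. Bridging is especially likely with an oligomerising chemokine such as CXCL4 or CCL5. Titrate heparin from 0.01 to 100 U/mL. Adhesion should peak and then fall, and the fix is excess heparin or fondaparinux, which is too short to bridge well.

2. The complexes may activate monocytes even though heparin alone doesn't. Test both together, staining for activated CD11b with CBRM1/5, since total CD11b misses affinity changes. Shorter heparins should help here too.

3. Heparin may mop up chemokine leaching from the monolayer, which would otherwise desensitise monocytes before they land. In that case, extra washing or lighter loading should raise control adhesion and erase the difference.

Alongside the titration, treat only the loaded monolayer or only the monocytes with your usual dose, washing before combining them. An increase that stays with the monolayer favours surface complexes. Include unloaded monolayers with and without heparin, too. If adhesion doubles there, the effect is independent of your chemokine, so try a fresh, low-endotoxin heparin.

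If you simply need to block the chemokine, use a neutralising antibody.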